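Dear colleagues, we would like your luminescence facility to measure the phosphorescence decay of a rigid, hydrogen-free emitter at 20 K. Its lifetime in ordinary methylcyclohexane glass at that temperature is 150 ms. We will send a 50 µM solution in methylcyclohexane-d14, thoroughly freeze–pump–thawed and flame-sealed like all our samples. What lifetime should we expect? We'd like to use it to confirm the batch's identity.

Oxygen quenching would be most people's first concern, but your degassing and sealing address it.

We are more interested in your using a slow decay as a fingerprint across two media. Such a lifetime belongs partly to the medium, since weak external losses add to internal ones that are scarcely larger.

Your emitter decays at under 7 s⁻¹. For a long-lived fullerene triplet, deuterating frozen toluene can remove 1 to 1.5 s⁻¹, probably by making solvent vibrations less effective at accepting energy. We can only suspect this in your glass, but it would give roughly 175 to 195 ms, and you might reject a good batch.

Please allow for a result above 150 ms, since solvent deuteration can prolong emission from a molecule with no hydrogen of its own. Send a second tube of the same batch, identically prepared in ordinary solvent. We will record both for 1.5 s after each flash. The difference 1/τ_H − 1/τ_D will estimate the solvent effect, and the ordinary tube is the one to compare with 150 ms.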